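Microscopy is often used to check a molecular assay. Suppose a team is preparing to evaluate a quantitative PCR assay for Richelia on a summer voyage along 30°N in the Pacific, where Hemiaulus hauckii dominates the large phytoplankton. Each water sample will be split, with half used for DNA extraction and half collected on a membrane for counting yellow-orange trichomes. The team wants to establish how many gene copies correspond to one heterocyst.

Richelia keeps its recognisable shape even when it lacks its familiar colour. Within H. hauckii in these waters it may glow the same red as the host's chloroplasts, and a membrane can then conceal almost the entire population. Such a reference count would greatly inflate gene copies per heterocyst.

Use the membrane to obtain H. hauckii cells per litre and to count orange symbionts in other hosts. At every station, also collect live material by gentle net tow. Place it in seawater on a glass slide, count cells from many chains, and squeeze them under the coverslip until their contents separate. With optics that transmit red fluorescence, identify trichomes by their terminal heterocysts. Call a cell empty only after dispersal, and list unreadable cells apart.

Multiply hosts per litre by prevalence and by mean heterocysts per occupied host. This gives the reference concentration for H. hauckii, provided the tow ratios hold at the sampled depth. Red symbionts are documented by field observations from one region, so compare filters, intact cells and crushed cells in each new water mass.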